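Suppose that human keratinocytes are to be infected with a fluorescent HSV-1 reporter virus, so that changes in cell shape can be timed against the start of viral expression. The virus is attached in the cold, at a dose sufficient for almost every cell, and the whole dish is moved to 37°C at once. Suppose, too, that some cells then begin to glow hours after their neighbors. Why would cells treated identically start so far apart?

A shared moment of entry does not give a shared moment of expression. In Vero cells, reporter onset stretches over more than three hours, and much of the spread survives even when genome release at the nucleus is synchronized. The cause is unsettled: events inside the nucleus may vary, or cells with fewer genomes may brighten slowly and be scored late.

Warming rapidly to 39°C after an hour of binding at 4°C, and holding that temperature, narrows onset. This is established for Vero cells at a multiplicity of 20, with a reporter under the heat-responsive cytomegalovirus promoter.

For keratinocytes, therefore, run 37°C and 39°C in parallel at your own dose, with time-matched mock infections to reveal the effects of heat. Image replicate wells every ten minutes, preferably using a native-promoter reporter. Keep 37°C if nearly all infected cells light up within one planned sampling interval. If only 39°C manages this, adopt it once single-cell RNA staining shows that native transcription also begins more uniformly. Failing that, time each cell's shape change from its own onset.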